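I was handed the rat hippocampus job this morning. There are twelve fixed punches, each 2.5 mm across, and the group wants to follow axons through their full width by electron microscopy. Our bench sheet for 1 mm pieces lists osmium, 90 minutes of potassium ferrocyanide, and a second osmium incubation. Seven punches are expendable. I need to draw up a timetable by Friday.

What catches my eye is that ferrocyanide has a bath to itself. There it can pull osmium out of the outer tissue while the middle is still waiting. Keeping 90 minutes risks a gradient, but a very long soak on the bench could break the punches apart. The square law would give me about nine hours, though it only describes osmium getting in.

Could I just cap it at 12 hours? Some labs see damage past that, yet 2 mm brain can stain evenly with 17–22 hours at room temperature and further osmium. That disagreement is unexplained.

If I find a protocol validated for punches like mine, I will use all of it, including the later osmium. Otherwise I will split one osmicated spare to check penetration, then give five others 1.5, 6, 12, 18 and 24 hours in buffered 2.5% ferrocyanide at room temperature, finishing them identically.

Electron micrographs will decide. A pale rim, pale vessel surroundings or crumbling suggests too long, and faint central membranes suggest too short. I will take the shortest time that makes both regions traceable.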